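Dear student,

A dissolution test exists to forecast how a tablet will release its drug in the gut. One made with the polymer HPMCAS-HF can pass in standard fluid, yet release little at the lower pH found in fed monkeys. The polymer stays largely undissolved there, probably leaving the drug time to crystallize.

Or consider fuels for protein synthesis in yeast extract. Creatine phosphate beats fructose bisphosphate when the extract is desalted, but can lose when it is left crude, probably because desalting strips out small molecules that the sugar's breakdown requires. Both verdicts hang on a background condition that was simply inherited.

Now to your project.

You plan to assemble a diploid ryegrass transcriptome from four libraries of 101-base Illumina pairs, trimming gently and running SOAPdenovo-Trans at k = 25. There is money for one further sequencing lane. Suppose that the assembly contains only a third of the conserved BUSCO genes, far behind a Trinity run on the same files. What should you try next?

Your two programs are the fuels, and the trimmed files are their common extract. As with the tablet, one condition tells you little about behaviour under another. Gentle trimming happens to favour Trinity slightly, whereas it can cut SOAPdenovo-Trans's recovery roughly in half at this k. You might abandon a usable program, or buy a lane you don't need.

The remedy runs opposite to the yeast one, because here the trouble probably comes from what is left in, namely errors and adapters. How hard to trim depends on the assembler, and yours wants more cleaning. Put the raw reads through Rcorrector, then Trimmomatic with adapter clipping, SLIDINGWINDOW:4:15 and MINLEN:30. Hold your nerve if nearly one read in four vanishes. Reassemble at k = 25, where recovery should rise, then at k = 21 and with multiple k-mers. Either can draw level with Trinity or pass it, so make that comparison before ordering the lane.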